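A blank culture plate does not prove a kidney stone sterile. Brief hand grinding probably leaves microbes locked in coarse pieces, and beating the stone to a slurry can turn a negative culture positive. I take from this that a test sees only what the preparation sets free.

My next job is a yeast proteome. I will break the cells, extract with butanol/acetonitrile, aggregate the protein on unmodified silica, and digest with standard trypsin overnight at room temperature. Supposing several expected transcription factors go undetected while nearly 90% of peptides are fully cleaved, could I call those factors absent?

I would again be sampling what escapes from a solid. My aggregates resemble the stone fragments, and my peptides the freed microbes, so I could mistake retained proteins for absent ones. Trapping is only a hypothesis, and the known remedy here is a different digest, rather than harder grinding.

With cultured cells on these beads, overnight digestion gives the fewest missed cleavages, yet rapid digestion finds about a quarter more proteins. Good cleavage therefore cannot support absence. Yeast needs its own check, so I will compare four equal aliquots per method, giving one set heat-stable trypsin at 1:10 in rapid buffer for 40 minutes at 60 °C. I will keep whichever method identifies more proteins reproducibly.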